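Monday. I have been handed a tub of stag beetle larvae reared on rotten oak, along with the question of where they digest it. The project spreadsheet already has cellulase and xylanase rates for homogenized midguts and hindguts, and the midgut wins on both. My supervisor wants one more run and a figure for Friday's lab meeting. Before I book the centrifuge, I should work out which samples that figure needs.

I need the activity that meets the oak. Those homogenates include midgut wall enzymes, probably kept from the wood by the peritrophic membrane. If the wall holds most midgut activity, the hindgut could really lead. That varies by species, so I'll measure it.

Before grinding anything, I'll slit each segment and any membrane in cold buffer at its luminal pH, rinse out all contents without scraping, and tube the wall separately. I'll assay both, including detergent extracts of their pellets, then compare midgut contents with total hindgut contents per gram of larva.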